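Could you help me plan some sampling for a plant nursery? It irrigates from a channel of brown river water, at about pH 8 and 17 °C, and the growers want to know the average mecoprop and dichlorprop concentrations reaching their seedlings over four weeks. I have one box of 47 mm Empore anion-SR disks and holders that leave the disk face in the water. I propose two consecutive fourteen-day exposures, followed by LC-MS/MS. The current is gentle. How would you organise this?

The main change I'd make is to cover the disks. Left bare in river water, they can start to lose their integrity after roughly a week. Their extracts can still be satisfactory, but the disks become difficult to work with. Support for this goes no further than laboratory anecdote, so your channel may behave differently, but don't rely on a gentle current for protection.

1. Condition the disks as usual and keep them wet during assembly.

2. Clamp a 0.2 µm polyethersulphone (PES) membrane over each one. It costs little, retains almost none of these herbicides and adds no noticeable lag. Bare disks can also approach equilibrium earlier and vary more, both of which undermine an average.

3. Shorten the exposures. Covered samplers are usable for about two weeks, but uptake is normally treated as linear only up to halfway to equilibrium. Both your compounds can get there in about six days in similar water moving at 0.5 m/s in a tank, although uptake stays nearly linear for about ten. Four weekly exposures are a sensible schedule.

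4. Dry, elute and analyse the disks. Calculate each week's concentration as C = M/(Rs × t), where M is the mass collected, t is the time in days, and Rs is the sampling rate in litres per day for covered disks under matching conditions. Average the four weeks.

5. If you need faster uptake, test bare disks before relying on them. Condition enough from one lot to expose bare and covered disks side by side in the channel. Retrieve a few of each on days 4, 7 and 14, then inspect, dry and elute them, noting any weakening.

6. Act on that test. If only bare disks weaken, cover them or collect them sooner. If both kinds do, shorten the exposure and examine your conditioning and disk lot. If neither does, bare disks are reasonable for as long as their uptake stays linear.

For the growers' average, go with covered disks changed weekly.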